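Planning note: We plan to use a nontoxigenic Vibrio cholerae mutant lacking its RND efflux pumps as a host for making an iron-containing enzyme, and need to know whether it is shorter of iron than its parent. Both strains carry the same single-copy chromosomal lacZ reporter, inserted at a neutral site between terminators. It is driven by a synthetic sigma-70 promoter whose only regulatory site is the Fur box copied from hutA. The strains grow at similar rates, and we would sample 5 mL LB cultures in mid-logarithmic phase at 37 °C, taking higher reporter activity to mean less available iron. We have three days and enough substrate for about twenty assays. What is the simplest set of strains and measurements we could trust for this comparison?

Our starting point is the two reporter strains in plain LB, so let's ask what could make that comparison misleading.

Losing efflux can trigger envelope stress responses, but our promoter has only a Fur box, so they have no obvious direct route to it. Single-copy insertion and terminators deal with copy number and read-through, while similar growth rates make unequal dilution of the enzyme unlikely. Permeabilizing the cells, as we normally would, removes differences in substrate entry or export.

Could the mutant hold plenty of iron yet still induce the reporter? It might, if it retains siderophore that ties iron up. But Fur senses available ferrous iron, which is closer to what our enzyme needs than total iron is, so that would be a real shortage. Increased uptake might also compensate for a defect, but it is the resulting balance that we care about.

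The harder case is finding no difference. LB contains enough iron to keep Fur largely repressing, so two low readings could reflect a floor in the assay. V. cholerae also has its own lacZ, and unless ours is deleted, that background could obscure a small signal. Both possibilities are cheap to check.

So let's compare parent and mutant in plain LB, using four independent cultures each, harvested at matched density and assayed for activity per unit of cells. We should add two controls. First, we split three cultures of each strain and treat one portion with dipyridyl to confirm that the reporter can rise, without comparing sensitivity, since efflux could alter the chelator's internal dose. Second, we assay two reporter-free cultures of each strain for background. That makes 8 + 6 + 4 = 18 assays, which fits in three days.

We can be fairly confident that reproducibly higher activity in the mutant means less available iron. A modest increase is plausible but uncertain, and equal readings would mean no detectable shortage before enzyme production begins.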